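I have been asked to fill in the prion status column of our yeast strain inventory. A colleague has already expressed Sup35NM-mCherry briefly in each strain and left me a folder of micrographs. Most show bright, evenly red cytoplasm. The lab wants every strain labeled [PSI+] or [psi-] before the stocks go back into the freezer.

Before I enter anything, what would a [PSI+] strain look like with this reporter? Usually it would look evenly red too, probably because the fusion gets cut into soluble pieces that still fluoresce but cannot join aggregates. These pictures therefore cannot establish [psi-], and I will enter the diffuse strains as undetermined.

I will repeat the imaging with Sup35NM-GFP, inducing known [PSI+] and [psi-][pin-] strains alongside under identical conditions. I can believe a negative only if that same construct reveals foci in the known positive.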